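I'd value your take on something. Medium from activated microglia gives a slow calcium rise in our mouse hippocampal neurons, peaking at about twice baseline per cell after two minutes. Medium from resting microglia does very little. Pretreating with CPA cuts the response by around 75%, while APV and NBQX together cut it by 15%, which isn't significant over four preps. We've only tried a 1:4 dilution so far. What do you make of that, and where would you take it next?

That looks like mainly ER release, probably through IP3 receptors, with little contribution from ionotropic glutamate receptors to this signal, though four preps can't exclude a small one. If you measured cell bodies, you could miss NMDA receptor influx in neurites, so reanalyse those separately.

I'd run 1:2 to 1:16 dilutions, retesting APV and NBQX at the strongest, then pick a submaximal one and confirm that the response survives brief calcium removal. Include cell-free medium containing your activating agent to exclude carryover.

Then try 1 µM YM-254890 to test Gq involvement. If it blocks, try group I mGluR antagonists (10 µM MTEP plus 100 µM LY367385), since glutamate remains a candidate, and apyrase-treated medium for ATP and ADP. If it doesn't, consider cytokines such as TNF or IL-1β.

A 3 kDa spin filter will cheaply separate small molecules from proteins before you buy antibodies. Pool and aliquot the medium so that batch differences don't blur those comparisons.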